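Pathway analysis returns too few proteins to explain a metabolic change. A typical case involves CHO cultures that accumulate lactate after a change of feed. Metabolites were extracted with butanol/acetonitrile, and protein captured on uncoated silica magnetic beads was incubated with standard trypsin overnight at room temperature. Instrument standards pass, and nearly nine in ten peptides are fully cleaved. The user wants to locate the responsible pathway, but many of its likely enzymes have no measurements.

The first suspect is poor peptide release from the beads. With this extraction, an overnight digest at ambient temperature can give only about three quarters to four fifths of the proteins obtainable with rapid trypsin at 60 °C. Loosening enrichment thresholds cannot restore proteins that never reached the instrument.

The high proportion of fully cleaved peptides does not clear the digest. It describes what came off the beads and is silent about what remained, so the shallowest preparation can look the most complete.

To correct the problem, work from reserve cell pellets.

1. Add 420 µL of chilled 3:1 n-butanol:acetonitrile, followed by 80 µL of beads in water at ten times the protein mass.
2. Give the tubes five minutes of cold sonication and five minutes on ice. Magnetize them and save the extract.
3. For 100 µg of protein, take the beads up in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
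4. Digest with heat-stable rapid trypsin at 1:10 enzyme:protein for 40 minutes, at 60 °C and 1,000 rpm. This is the essential change. Simply heating your usual trypsin may inactivate it.
5. Remove the liquid, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt.

This remedy has not been established across cell lines. Verify it by splitting a pool into about four equal replicates for each protocol. Look for more proteins and peptides, greater coverage and reproducible quantities, and accept a rise in missed cleavages if those improve. Then prepare both feed groups identically and repeat the pathway analysis.

If depth still falls short, consider biphasic methyl-tert-butyl ether extraction, dissolving its pellet in 8 M urea and diluting to 1 M for overnight digestion. Expect roughly a tenth more proteins, at the price of extra handling and noisier metabolite measurements.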